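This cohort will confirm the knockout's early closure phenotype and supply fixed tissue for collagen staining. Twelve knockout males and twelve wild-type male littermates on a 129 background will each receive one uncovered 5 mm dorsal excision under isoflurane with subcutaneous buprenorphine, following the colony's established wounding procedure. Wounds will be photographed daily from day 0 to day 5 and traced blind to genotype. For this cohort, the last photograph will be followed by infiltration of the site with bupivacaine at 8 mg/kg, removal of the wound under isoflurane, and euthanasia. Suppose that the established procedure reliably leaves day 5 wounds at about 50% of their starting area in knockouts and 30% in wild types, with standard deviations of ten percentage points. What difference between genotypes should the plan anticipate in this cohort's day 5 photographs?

The established figures are the best guide to this cohort, provided that nothing new acts on the wounds before they are measured. The stated addition is bupivacaine. Local anaesthetics can affect inflammation and repair, and an injected volume can distort a wound's outline, but the infiltration follows the final photograph. It therefore cannot alter any traced area. It might cause some swelling in the excised tissue, although a few minutes is too short to change collagen deposition appreciably.

Isoflurane and buprenorphine are given early enough to matter. An opioid can modify inflammation while also reducing the pain and stress that delay healing, and the balance could differ between genotypes. However, both drugs belong to the procedure that produced the reference values, so their net effect is already included. The same holds for leaving the wounds uncovered, with the contraction and scabbing that follow. Male littermates limit differences in sex and background, and blind tracing guards against reading an uncertain margin in the expected direction.

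The direction itself needs careful wording. The percentages describe area remaining, so knockouts at 50% have closed half of the wound, while wild types at 30% have closed 70%. The early closure phenotype is thus a delay in the knockouts.

Sampling will move the observed difference somewhat. With standard deviations of ten points and twelve independent animals per group, its standard error is about 4.1 points. A true difference of twenty points is nearly five standard errors from zero, which gives better than 99% power in a conventional two-sided comparison. If the reference values hold, about 95% of such cohorts would show a difference between 12 and 28 points.

The plan should anticipate day 5 wounds at about 50% of starting area in knockouts and 30% in wild types, leaving the knockouts about twenty percentage points more open. Confidence in that direction is high, and the cohort can proceed without modification.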